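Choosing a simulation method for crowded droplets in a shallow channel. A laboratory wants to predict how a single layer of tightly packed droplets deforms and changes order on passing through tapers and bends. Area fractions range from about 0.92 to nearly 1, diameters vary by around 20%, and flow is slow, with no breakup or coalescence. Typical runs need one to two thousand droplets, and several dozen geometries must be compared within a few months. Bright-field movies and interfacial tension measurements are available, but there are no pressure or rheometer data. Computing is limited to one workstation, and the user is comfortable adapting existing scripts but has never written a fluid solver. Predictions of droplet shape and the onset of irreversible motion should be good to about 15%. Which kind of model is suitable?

Use a two-dimensional deformable particle model, with each droplet a ring of points governed by surface tension, nearly fixed area and repulsive contacts. It handles both rounded droplets at 0.92 and polygons near 1, rearranges without a swapping rule and needs no fluid solver.

Adapt existing compiled code with neighbour lists. Start with 30 to 50 points per droplet, measured sizes and areas held within 1%. Make the energy proportional to perimeter, and use smooth segment contacts, since bumpy rings create false friction. Advance about 1% of a diameter between relaxations. Time a 200 droplet run first, then run geometries in parallel.

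Calibrate area fraction on one movie and test the 15% target on another geometry, comparing elongation and the first neighbour swaps. Reverse the simulated drive to check irreversibility. Pressure data are unnecessary because tension only sets the stress scale in slow flow.

The alternatives suit narrower jobs:

- A vertex model is faster for screening above about 0.98, but its yielding depends on the swap threshold. Calibrate that from the movies, since contacts can collapse before the water pockets at their ends touch. The longer threshold may restrict the model to above about 0.995.
- Surface Evolver gives accurate equilibrium shapes for checking small packings.
- Soft discs are useful near jamming, but cannot predict shapes.

If halving the experimental flow rate changes the shapes, add drag from the plates and fit it to the movies.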